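When a search finds too little, was the target absent or thrown away?

A search for a recessive disease gene may require one variant detected in each parent. Near repetitive DNA, software can overlook a parent's variant, eliminating the right gene. Inspecting the raw reads behind rejected candidates can restore it.

A bacterial RNA analysis may require reads to match the genome from end to end. Short fragments, which possibly slip through size selection by pairing with longer ones, carry adapter sequence and fail. Both searches impose a condition that one class of real targets cannot meet.

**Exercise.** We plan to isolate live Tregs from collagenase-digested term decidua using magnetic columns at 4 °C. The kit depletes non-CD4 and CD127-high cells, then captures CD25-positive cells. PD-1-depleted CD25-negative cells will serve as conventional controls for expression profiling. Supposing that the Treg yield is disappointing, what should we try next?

**Solution.** The depletion column, like the parental filter and the aligner, rejects candidates before their identity is examined. Some decidual Tregs express CD127 and may stay on it. Processing more tissue would preserve that bias. The controls are narrowed too, because PD-1-high FOXP3-negative cells are probably conventional effectors.

The evidence concerns flow gates and varies between laboratories, so test this suspicion. Elute the depleted fraction and stain it, the input and the product for CD4, FOXP3 and Helios. If depletion is responsible, many missing double-positive cells should appear among the rejects.

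In that case, enrich only for CD4+ cells, then flow-sort Tregs as CD25-high CD26-low and conventional cells as CD25-low/intermediate, without CD127 or PD-1 exclusions. Confirm purity and recovery across several donors, and save CD25/CD127 selection for blood.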